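An environmental chemist would naturally assume that, since clean plastic contains no pollutant, its fitted uptake curve must start at zero. But uptake often begins with a rapid surge. A single exponential anchored at the origin absorbs this into an exaggerated rate, which freeing the intercept helps to correct.

A spectroscopist studying an electron that hops between two sites may just as reasonably reuse the line width of a single site. Hopping narrows part of that width, however, so the simulated lines are too broad and the fitted hopping rate may rise to compensate. In each case, a sensible-looking constraint risks corrupting the estimate.

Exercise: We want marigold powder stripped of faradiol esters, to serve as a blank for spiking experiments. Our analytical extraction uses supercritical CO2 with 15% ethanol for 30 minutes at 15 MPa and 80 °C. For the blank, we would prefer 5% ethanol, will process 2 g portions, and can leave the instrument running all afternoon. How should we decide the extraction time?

Solution: Asking only how long presumes that both fluids eventually remove the same amount. That constraint acts like the anchored origin or reused width, leaving the rate to account for every difference. If it is false, we will calculate a time at which the powder should be clean while it still holds esters, and spike recoveries will read high.

Weaker conditions can reach a lower plateau, perhaps because they cannot free solute from the matrix. They may instead approach the same yield slowly. Both behaviours are reported, so measure which applies.

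Collect timed fractions with each fluid for at least 60 minutes. Fit Y = A × (1 − exp(−kF)), with Y the cumulative yield and F the solvent used per gram, allowing each fluid its own A and k. If the 5% curve keeps rising, follow it and set the time from its late fractions. Then re-extract that residue with 15% ethanol. If the curve had flattened but fresh esters emerge, prepare the blank with the stronger fluid.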